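When a score responds to two things, a group rich in the irrelevant one gets credit for the other.

Microscopists correlate two labels to ask whether proteins sit together. At super-resolution, a scarce protein gives sparse, noisy dots, which probably drag the correlation towards zero. Cells that simply make more of it can then seem to colocalise it better.

Memory researchers show a near copy of an earlier picture and count the answer "new" as spotting the change. But people who fail to recall the original also say "new", so forgettable pictures earn undeserved marks. Abundance in one case, and forgetting in the other, slips into the score.

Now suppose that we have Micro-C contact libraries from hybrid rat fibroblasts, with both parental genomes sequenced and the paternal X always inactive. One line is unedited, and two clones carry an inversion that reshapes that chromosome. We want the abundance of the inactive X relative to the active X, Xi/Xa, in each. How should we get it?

Our score would be a count of contacts, and our lines differ in shape as well as, possibly, in copy number. If shape adds contacts, we will report chromosomes that aren't there.

Analogy can't tell us which contacts to trust. That comes from mouse DNase Hi-C, where cis pairs, those within a chromosome, overcount the Xi, probably through folding. The excess can grow after editing, so dividing by the parent is unreliable.

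In rat Micro-C, treat this as a suspicion. Keep only trans pairs, joining different chromosomes, and drop those joining the two Xs. Assign each end by its own variants, then divide paternal/maternal counts on X by the same ratio on balanced autosomes. Check that estimate against allelic ratios in genomic DNA, which it should match.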